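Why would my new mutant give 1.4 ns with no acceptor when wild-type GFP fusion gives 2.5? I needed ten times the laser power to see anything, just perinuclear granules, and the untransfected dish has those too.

You're almost certainly measuring autofluorescence. Perinuclear granules that need ten times the power and also appear in untransfected cells are typically lysosomes containing lipofuscin-like material, for which 1.4 ns is plausible. That number tells you nothing about your mutant, so the real question is why there's no detectable GFP.

With a new construct, I'd suspect the plasmid first. Mutagenesis can introduce a frameshift, stop codon or deletion outside the region you checked. Sequence the whole plasmid, including the promoter and GFP, and pick another clone or move the insert into fresh backbone if anything is wrong.

Next comes failed transfection, often from a poor prep or an overestimated DNA concentration. Check the DNA on a gel and make a fresh transfection-grade prep if it looks doubtful. The third possibility is that the mutation destabilizes the protein enough for the cells to degrade it.

While the sequencing is away, transfect mutant and wild type side by side, each spiked with about one tenth as much mCherry plasmid. Look after 24 to 48 hours at your normal laser power. No red cells in the mutant dish points to transfection, whereas red cells without green point to the construct or protein stability.

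If the sequence and transfection are both fine, run an anti-GFP western with and without 10 µM MG132 for four to six hours. A band that builds up suggests proteasomal degradation, while a strong full-length band in untreated, nonfluorescent cells suggests that GFP isn't folding. Try growing at 30 °C overnight or moving the tag to the other end. If the mutant stays scarce, instability may be its phenotype, which is worth confirming without the tag.

Back on the FLIM system, image the untransfected dish first at your wild-type settings, and only fit cells at least ten times brighter than that. Leave the mCherry marker out of those dishes so that they remain true donor-only samples.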